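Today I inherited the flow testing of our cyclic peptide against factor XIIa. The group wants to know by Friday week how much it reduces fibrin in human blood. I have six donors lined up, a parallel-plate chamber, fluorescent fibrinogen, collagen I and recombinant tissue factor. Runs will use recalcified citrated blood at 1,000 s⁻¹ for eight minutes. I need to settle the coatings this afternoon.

The usual choice would be plain collagen, with tissue factor (TF) as a XIIa-independent control, but collagen barely clots in eight minutes and would undersell the peptide. Fibrin on immobilised TF can still depend partly on XIIa, so collagen/TF will be my primary surface.

I'll coat paired spots with 50 µg/mL collagen and overlay the downstream one with about 500 pM TF, titrating until vehicle fibrin builds mostly during minutes four to eight. Each donor's blood gets vehicle, peptide, corn trypsin inhibitor (CTI, 40 µg/mL at the draw), inactivated VIIa (1 µM), or both reference blockers. TF should hasten fibrin, inactivated VIIa should curb it, and the pair should beat either blocker.

Per donor, I'll subtract treated from vehicle coverage on each spot, then subtract the collagen difference from the collagen/TF difference. I'll show baselines and skip percentages near background. A drop on TF won't by itself mean off-target activity.

Other labs don't all see this, so CTI is my check. If it has no effect, I'll retune TF before judging the peptide.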